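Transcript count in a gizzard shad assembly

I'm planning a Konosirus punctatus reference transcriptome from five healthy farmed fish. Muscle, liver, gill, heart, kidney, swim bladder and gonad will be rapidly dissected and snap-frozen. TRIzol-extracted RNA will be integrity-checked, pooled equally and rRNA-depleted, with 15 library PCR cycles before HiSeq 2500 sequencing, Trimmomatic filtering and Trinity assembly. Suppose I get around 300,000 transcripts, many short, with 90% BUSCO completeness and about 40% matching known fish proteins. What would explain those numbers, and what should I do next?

Your rRNA depletion retains unspliced and noncoding RNA, which yields many short contigs without protein matches. It also retains microbial RNA, but this should be a minor share in healthy, promptly frozen tissues with no gut included, far too little to explain your totals. Add isoforms, fragments and alleles from five fish, and 300,000 transcripts with 40% matching is ordinary Trinity output, while 90% BUSCO completeness indicates good gene recovery.

Next, map the reads back, expecting roughly 80% or more to align. Collapse redundancy with CD-HIT-EST at about 95% identity, predict coding regions with TransDecoder and annotate with eggNOG-mapper. Rerun BUSCO to confirm that completeness holds, and use that set as your reference.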